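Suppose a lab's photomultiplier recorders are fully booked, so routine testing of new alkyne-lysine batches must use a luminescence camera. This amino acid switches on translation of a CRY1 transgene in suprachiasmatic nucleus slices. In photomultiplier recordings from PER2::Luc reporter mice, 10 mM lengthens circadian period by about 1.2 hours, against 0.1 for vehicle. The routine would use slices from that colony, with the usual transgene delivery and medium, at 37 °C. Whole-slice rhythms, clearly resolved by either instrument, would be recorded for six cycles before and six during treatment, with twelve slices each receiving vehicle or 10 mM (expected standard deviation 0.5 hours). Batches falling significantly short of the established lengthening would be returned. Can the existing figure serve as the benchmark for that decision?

The benchmark is a change in period, so I need to know whether swapping detectors could alter either the clock or my estimate of it. Gain and sensitivity affect amplitude and noise, but they don't change the spacing of peaks. Both instruments clearly resolve the rhythm, and both measure the whole slice, so I am not comparing selected cells with a tissue average.

Could the camera act on the tissue? Luminescence needs no excitation light, so there is no illumination to damage the slice or the compound. A different housing could change temperature, but the routine is at 37 °C, and circadian period is temperature compensated against small deviations.

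Next I consider what is in the dish. At 10 mM, alkyne-lysine adds some osmotic load and might have effects beyond switching on CRY1, but that same dose produced the established figure. The translation machinery delivered with the transgene could read through other stop codons, and the luciferase fusion and its substrate could influence the clock. Those would matter if the reporter, delivery or medium changed along with the instrument. All three stay the same, so their contributions are already in the benchmark. Drift with culture age and the disturbance of treatment are captured by the concurrent vehicle group.

That leaves precision. The established effect over vehicle is about 1.1 hours. Taking 0.5 hours as the standard deviation of each slice's period change, twelve slices per group give a standard error on the difference of about 0.2 hours. An inactive batch would fall more than five standard errors short, and one giving half the lengthening would usually be caught. Small shortfalls would often pass, and the reference has some uncertainty of its own, but both would be equally true with photomultipliers.

I find no reason to spend slices re-establishing the effect on the camera. The existing figure can serve, and I would run the routine as planned, judging each batch against about 1.1 hours of lengthening over vehicle.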